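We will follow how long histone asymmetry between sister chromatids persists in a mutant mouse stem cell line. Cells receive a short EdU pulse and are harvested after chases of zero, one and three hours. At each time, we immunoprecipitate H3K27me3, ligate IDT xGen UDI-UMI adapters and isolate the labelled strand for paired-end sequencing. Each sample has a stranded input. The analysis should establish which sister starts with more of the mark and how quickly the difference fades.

The outcome at each time will be partition, defined as (R − F)/(R + F). F and R are the normalised, smoothed, input-subtracted signals from fragments whose read 1 maps forward and reverse.

We put R first because xGen UDI-UMI libraries are reported to read out the complement of the nascent strand. The conventional (F − R)/(F + R) would give the same decay rate while naming the wrong sister throughout the chase. We will inspect the pipeline for existing strand swaps so that the correction happens exactly once.

Scores will be averaged around initiation zones from Okazaki fragment sequencing. Negative values on the left and positive values on the right will be called leading-strand bias.

The reported inversion rests on a methods note citing the manufacturer, so we will also process unchased MCM2-2A cells for H4K20me2 with identical adapters and code. This control must favour the leading strand. If it appears mirrored, we will reverse the sign for the whole series. Consistency between time points will not count as validation, since a global flip preserves it.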